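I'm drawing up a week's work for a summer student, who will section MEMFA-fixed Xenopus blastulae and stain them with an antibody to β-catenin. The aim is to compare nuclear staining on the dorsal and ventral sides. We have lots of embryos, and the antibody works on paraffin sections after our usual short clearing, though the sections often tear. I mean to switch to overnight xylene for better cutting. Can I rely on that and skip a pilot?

No, and the reason follows from what the data require.

A usable image needs a section that is intact and an antigen that the antibody still recognises. The usable yield is therefore the number of intact sections multiplied by the fraction of those that stain properly.

Overnight clearing addresses the first factor. Brief xylene, chosen to prevent brittleness, may be insufficient for early Xenopus embryos, which bench experience shows cutting better after 12–16 hours. However, antigen survival on that schedule has not been established. If the second factor were near zero, perfect ribbons would be useless, so the week must test both.

On Monday, move fixed embryos into 70% ethanol for 24 hours. On Tuesday, give them an hour each in absolute ethanol and isopropanol, then divide them, several per group, between your usual clearing and 12–16 hours. As each group finishes, infiltrate for one hour at 65°C and embed. Cut at 8–10 μm on Wednesday, scoring intact sections per embryo blind, and stain both groups together on Thursday and Friday. Switch to overnight clearing if it cuts better and the β-catenin signal holds.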